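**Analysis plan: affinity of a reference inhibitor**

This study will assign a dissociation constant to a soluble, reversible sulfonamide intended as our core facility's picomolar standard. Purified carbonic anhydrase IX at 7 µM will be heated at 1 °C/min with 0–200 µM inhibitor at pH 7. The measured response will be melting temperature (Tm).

Thermal shifts arise because binding favors the folded enzyme. Although the equilibrium model predicts further gains beyond one equivalent, certain picomolar sulfonamides give none with this protein, and fitting their complete curves overstates Kd.

We will therefore inspect the response through 20 equivalents beside a weaker reversible ligand, with solvent matched. Curves that obey the model will be fitted in full. Flattening of both ligands will trigger troubleshooting.

A 1:1 plateau confined to the standard will be handled by passing the ligand-depletion model through the ligand-free and equimolar Tm values only. To test this provisional estimate, we will reduce the pH, initially to 5, until the model describes every concentration, using a ligand-free Tm from the same buffer.

Intrinsic Kd will equal observed Kd times the pKa-derived fractions of sulfonamide anion and protonated zinc-bound water. Disagreement or continued flattening will leave the value unconfirmed and require an independent assay. We will assign the Kd when the two intrinsic values lie within about a factor of two.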